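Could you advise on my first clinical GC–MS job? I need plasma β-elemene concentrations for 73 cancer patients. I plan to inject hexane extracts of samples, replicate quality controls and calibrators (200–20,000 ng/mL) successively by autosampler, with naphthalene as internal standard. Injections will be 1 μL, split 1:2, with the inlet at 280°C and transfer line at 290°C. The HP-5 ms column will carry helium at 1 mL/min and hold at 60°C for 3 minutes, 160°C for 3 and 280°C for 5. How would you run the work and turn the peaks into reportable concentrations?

I'd run it as planned and quantify from β-elemene/naphthalene peak-area ratios. Start each batch with blank plasma, an internal-standard-only sample and extracted plasma calibrators, then intersperse low, middle and high QCs among the patients.

Would a concentrated sample spill into the next? Your range is only 100-fold, so it would take 0.2% carryover from the top standard to reach 20% of the lowest. β-Elemene is a volatile hydrocarbon, and the hot split inlet, five minutes at 280°C and normal syringe rinses should clear it well. I wouldn't expect trouble, and the routine blank after the top calibrator covers it.

Next I'd integrate m/z 93 for β-elemene and 128 for naphthalene, confirming retention times and qualifier ions. Fit ratio against concentration, probably with 1/x² weighting since scatter grows with signal. Calibrators should back-calculate within 15% (20% at the lowest), with at least two-thirds of QCs, and half at each level, within 15%. Then interpolate the patient values, report anything under 200 ng/mL as below quantification, and re-extract anything over 20,000 after dilution with blank plasma.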